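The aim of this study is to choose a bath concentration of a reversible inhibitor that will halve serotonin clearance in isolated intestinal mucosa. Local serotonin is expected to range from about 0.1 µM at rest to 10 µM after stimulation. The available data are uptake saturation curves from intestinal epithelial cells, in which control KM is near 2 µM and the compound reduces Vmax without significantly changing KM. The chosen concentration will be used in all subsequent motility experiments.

Before selecting any dose, we will measure full inhibition curves in parallel at 0.1, 2 and 10 µM serotonin. Uptake will remain linear in time, and preincubation will match the saturation assays. A nonsignificant KM change cannot justify using one IC50 throughout, because intervals from inhibited uptake can span severalfold. Serotonin increases the inward-facing share of transporters, so a compound preferring that state may gain about threefold in potency. A dose that halves clearance at rest could then block about three quarters of it after stimulation.

The primary statistic will be R = IC50(0.1 µM)/IC50(10 µM), with a 95% confidence interval. Reference values are approximately 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. Intermediate values will be read as suggesting mixed binding.

For dose selection, we will fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]) and [S] is the serotonin concentration. Kic and Kiu will be reported as apparent constants for resting and saturated transporter. Remaining uptake at free inhibitor concentration [I] will be predicted as 1/(1 + [I]/IC50). If potency differs materially, resting and stimulated tissue will receive separate doses.

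As a consistency check, we will compare the observed KM ratio with f + (1 − f)Kiu/Kic, where f is the fraction of Vmax retained. Intervals containing both this value and 1 will count as uninformative. Intervals excluding it will prompt a review of equilibration and assay protocols.

Two binding analyses will support the interpretation. Radioligand displacement will be compared in sodium and potassium, with potassium expected to weaken an outward-preferring compound, strengthen an uncompetitive one and possibly leave a mixed one unchanged. Reciprocal binding will also be plotted against inhibitor at several serotonin concentrations. Parallel lines will indicate mutual exclusion without ruling out uncompetitive transport kinetics.

The anticipated magnitudes derive from few compounds, and ion gradients may differ in tissue. We will therefore verify clearance in mucosa before starting the motility work.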